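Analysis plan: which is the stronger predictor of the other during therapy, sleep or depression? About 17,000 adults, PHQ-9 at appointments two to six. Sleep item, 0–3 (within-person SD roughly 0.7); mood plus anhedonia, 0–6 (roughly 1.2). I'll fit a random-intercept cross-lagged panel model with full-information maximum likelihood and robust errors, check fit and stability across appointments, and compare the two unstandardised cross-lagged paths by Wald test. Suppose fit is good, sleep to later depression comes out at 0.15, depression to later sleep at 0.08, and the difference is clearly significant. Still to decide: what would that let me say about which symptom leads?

The two paths have different units: one is depression points per sleep point, and the other is the reverse. Could the unequal spreads affect their ranking? To check, I multiply each by the within-person SD of its predictor and divide by that of its outcome.

Sleep to depression becomes 0.15 × 0.7/1.2, or roughly 0.09. Depression to sleep becomes 0.08 × 1.2/0.7, or roughly 0.14. The order reverses, because the wider depression scale inflates the raw path into depression and shrinks the path out of it. The significant Wald test compares numbers that depend on arbitrary scoring, and neither good fit nor a large sample repairs that.

I'll instead test the difference between the within-person standardised paths, using the model's variances at each appointment and a bootstrap or delta-method interval.

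I could not say that sleep leads. Each symptom appears to predict the other, and the estimates favour depression as the stronger predictor by roughly one and a half times, subject to that corrected test.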